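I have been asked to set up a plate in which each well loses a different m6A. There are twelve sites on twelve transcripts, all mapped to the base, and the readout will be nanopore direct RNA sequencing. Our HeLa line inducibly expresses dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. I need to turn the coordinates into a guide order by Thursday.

Most people would park each guide a little to one side of its site, since ALKBH5 prefers single-stranded RNA. With this fusion, that could give me a whole plate of unedited transcripts. It works when the spacer covers the methylated adenosine, and a gap of just 3 nt can be too much. Offsets published for dCas13b editors do not transfer.

So I will number each target A as 0, take the 28 bases from −14 to +13, check that they are unique, and order their reverse complement. The best position inside the spacer is unknown, so each site also gets one or two shifted windows that still contain 0.

After about 24 hours of induction, I will compare modification calls at each base with uninduced cells, a non-targeting guide, and the same guide paired with the inactive H204A fusion. I expect partial removal, and I will inspect nearby m6As individually.

The sharp boundary has little direct evidence behind it, so a few flanking guides will go in as likely negatives to check it here.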